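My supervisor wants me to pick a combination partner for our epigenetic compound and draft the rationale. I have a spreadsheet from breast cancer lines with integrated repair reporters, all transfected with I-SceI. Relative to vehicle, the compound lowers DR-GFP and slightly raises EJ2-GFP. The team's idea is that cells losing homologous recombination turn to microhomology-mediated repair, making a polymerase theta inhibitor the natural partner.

That rationale needs the EJ2 signal to reflect repair of I-SceI cuts. Our compound might produce GFP without nuclease, disguising inhibition of both pathways. Before choosing, I will treat both lines with compound or vehicle, with and without I-SceI, at matched dose and duration. If background holds steady, I can proceed. If it rises appreciably, the spreadsheet is confounded, and I will remeasure using pre-cut, non-replicating plasmids, normalized to a transfection marker and to intact reporters under each treatment. Any argument about pathway switching has to wait until then.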